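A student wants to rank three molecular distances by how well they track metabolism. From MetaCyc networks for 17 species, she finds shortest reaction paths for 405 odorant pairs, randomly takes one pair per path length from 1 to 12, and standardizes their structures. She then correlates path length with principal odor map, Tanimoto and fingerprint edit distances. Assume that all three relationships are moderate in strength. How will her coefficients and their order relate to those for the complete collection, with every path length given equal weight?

I first wonder whether the chemical tools suit these molecules. Fingerprints and standardization routines were developed largely on drug-like compounds, and rely on having many substructures to compare and on salts and charge states being incidental. Odorants are small, so their fingerprints are sparse and one reaction can shift Tanimoto distance considerably. But that belongs to the performance she wants to measure, and applies to the complete collection too. Most odorants are also neutral, so standardization should change little, apart from merging occasional isomers if it removes stereochemistry.

Then I count what enters each correlation. One pair per path length leaves just 12 points from the 405. That matches the equal weighting, but a single pair now represents each length, and a moderate relationship means pairs of the same length vary widely. For a true correlation of 0.5, I estimate a sampling error of roughly 0.2 to 0.25, so a draw could plausibly give anything from near zero to 0.8.

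Could that error cancel in the ranking, since all three distances use the same pairs? It partly will, especially between the two fingerprint measures, but less so for the odor map. She would need true gaps of roughly 0.4 or more for a dependable order, whereas three moderate correlations probably differ by 0.1 or 0.2.

I therefore expect her coefficients to scatter widely around the equally weighted full-collection values, with little systematic bias, and her order could easily differ or even reverse. She should use all 405 pairs, weighting each by the reciprocal of the number at its path length, or average over many repeated draws.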